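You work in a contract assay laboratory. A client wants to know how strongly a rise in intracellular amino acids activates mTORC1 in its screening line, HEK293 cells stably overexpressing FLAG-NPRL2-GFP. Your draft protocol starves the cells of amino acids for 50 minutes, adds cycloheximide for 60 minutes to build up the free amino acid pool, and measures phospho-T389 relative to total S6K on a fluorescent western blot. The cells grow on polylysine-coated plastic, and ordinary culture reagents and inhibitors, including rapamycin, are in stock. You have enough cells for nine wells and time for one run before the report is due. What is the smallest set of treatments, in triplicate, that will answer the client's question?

We should start with what the cells already carry. NPRL2 is the catalytic subunit of GATOR1, which switches off the Rag GTPases when amino acids are scarce. Overexpressing it might blunt the response, although one subunit without extra DEPDC5 and NPRL3 may do little. Either way, the client asked about this line, so its construct and tags belong in the measurement. Polylysine stays largely on the plastic and is the same in every well, so it won't create a difference.

Cycloheximide needs more thought. It raises free amino acids by stopping their consumption while proteolysis continues, but blocking translation also depletes short-lived proteins, including the mTORC1 inhibitor REDD1. An hour is long enough for that to matter. We could therefore see more phospho-T389 without knowing how much came from amino acids, and in starved cells we wouldn't know how far the pool had risen either. Rapamycin wouldn't separate these routes, because both run through mTORC1.

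Could we spend our third triplicate correcting for that? Cycloheximide in fed cells would still change both the pool and protein turnover, so we couldn't subtract it cleanly. But we don't need the drug at all. Returning amino acids to the medium raises the intracellular pool directly and needs only a starved comparator. Serum would bring its own amino acids and growth factors, so the two media should match in everything else. Total S6K should barely change during a short refeed, leaving our ratio sound.

We'll drop cycloheximide and run two treatments in triplicate, six wells altogether. Starve all for 50 minutes, then give three fresh starvation medium and three the identical medium plus complete amino acids at normal culture concentrations, matched for pH, for 20 minutes. Report both phospho-T389/total S6K ratios and their difference. We can be fairly confident this measures the line's amino acid response.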